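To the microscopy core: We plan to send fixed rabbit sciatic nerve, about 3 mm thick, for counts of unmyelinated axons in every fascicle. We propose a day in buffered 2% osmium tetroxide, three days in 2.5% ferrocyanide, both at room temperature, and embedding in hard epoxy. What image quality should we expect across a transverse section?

Thank you for the details. One step holds a thick, already stained specimen in a second solution for days. Where such a solution can carry stain away, the outer layers start losing it while the centre is still waiting.

We would suspect pale outer fascicles, and therefore low axon counts there, though we are extrapolating from brain. In that tissue ferrocyanide can remove osmium from the surface inward, and very long exposure at room temperature can cause disintegration. Brief baths can leave gradients instead, and labs differ on what is safe.

Unless you have a validated nerve protocol to follow throughout, please send five spare segments. After confirming osmium penetration, we will give them 1.5, 6, 12, 18 or 24 hours of ferrocyanide, finish them identically, and compare outer and central fascicles by electron microscopy. We will use the shortest time that resolves both.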